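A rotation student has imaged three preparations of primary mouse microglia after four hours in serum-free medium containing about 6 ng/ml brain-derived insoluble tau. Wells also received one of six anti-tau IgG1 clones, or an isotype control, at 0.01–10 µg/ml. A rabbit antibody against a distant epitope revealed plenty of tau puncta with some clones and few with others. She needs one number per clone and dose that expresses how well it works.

Start with a balance. Tau is available throughout the incubation, so the amount present at fixation is cumulative uptake, U, minus cumulative degradation, D. The above-background spot area per viable cell, S, roughly tracks U − D.

Reading S as uptake requires D to be negligible. Yet an IgG1 that engages Fcγ receptors promotes lysosomal clearance, and can raise D enough to bring S down to a third to two thirds of control. Complexes that cannot engage these receptors seem to enter anyway and linger, roughly doubling S. The clone with the most puncta could thus be the poorest clearer.

The useful quantity is therefore net lowering, 1 − S(clone)/S(isotype). Calculate it at matched doses within each preparation, and favour clones with consistently high values.

A small difference can also come from a small U or a hidden epitope. Test the leaders by adding anti-CD16/CD32 from 1.5 hours beforehand, titrated up to about 3 µg/ml, and look for a rebound. These expectations rest on one culture system, which makes that check necessary.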